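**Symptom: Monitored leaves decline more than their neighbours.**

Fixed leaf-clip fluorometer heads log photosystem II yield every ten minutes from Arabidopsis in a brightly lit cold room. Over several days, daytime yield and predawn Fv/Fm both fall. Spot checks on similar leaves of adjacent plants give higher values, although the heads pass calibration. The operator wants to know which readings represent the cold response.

**Likely cause:** The logger's saturating pulses may be inhibiting the tissue. Their small photon total does not make them harmless to chilled leaves.

**Remedy:** Restart on fresh plants, logging once every 60 minutes. Limit any daytime dark step to about two minutes, because prolonged darkening can also be stressful.

**Check:** The safe rate is poorly established, so clip control leaves identically but pulse them only before dawn. Compare Fv/Fm each morning and daytime yield once at the finish. If the hourly leaves still read lower, log less often.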